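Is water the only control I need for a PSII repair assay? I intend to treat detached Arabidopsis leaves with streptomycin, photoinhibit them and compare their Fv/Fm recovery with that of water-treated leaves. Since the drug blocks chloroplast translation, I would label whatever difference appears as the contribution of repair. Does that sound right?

Water is the right control, but measure pigments in both groups too. Streptomycin slows zeaxanthin epoxidation in detached Arabidopsis leaves, although the epoxidase is nuclear-encoded. After moderate light stress it does so even while Fv/Fm matches the control, so your fluorometer gives no warning. After severe stress in the cold, it largely stops epoxidation. Your groups therefore differ in more than repair.

Prepare separate replicates for sampling before the light, at its end and during recovery. Allow 4 h of dim-light recovery, or 16 h after severe stress. Darken each sample for 5 min, read Fv/Fm and freeze it in liquid nitrogen. Extract in acetone, centrifuge, filter and quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by reversed-phase HPLC. The de-epoxidation state is 100 × (Z + 0.5A)/(V + A + Z).

Plot this next to Fv/Fm, paying most attention to the recovery samples. Expect the streptomycin curve to stay above the water curve. If it does, drop the label "contribution of repair" and report a streptomycin-sensitive difference with zeaxanthin retention as a confound.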